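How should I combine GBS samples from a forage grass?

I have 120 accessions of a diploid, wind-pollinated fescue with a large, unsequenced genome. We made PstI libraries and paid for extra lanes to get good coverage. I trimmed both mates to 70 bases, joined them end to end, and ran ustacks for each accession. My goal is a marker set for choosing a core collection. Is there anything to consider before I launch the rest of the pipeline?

Yes, change how you build the catalogue. The default program, cstacks, can finish normally while losing the majority of tags your accessions share. Extra lanes may even make this worse. One unproven explanation is that accumulated errors make deep loci look repetitive. You can have ustacks do the merge, which also takes less computing.

1. Pull every consensus out of the individual tags files, using names such as `acc017_locus245`.
2. Combine them in an artificial FASTQ, filling the quality lines with `I`.
3. Feed this to ustacks with `-m 1`, because even a lone record stands for a complete locus. For your outcrosser, begin with `-M 2 -N 4`.
4. Count different accessions in each cluster, rather than records. For 50% presence, you need 60.
5. Search the survivors against themselves with blastn, and leave just one tag from any group that is at least 98% identical.
6. Map each accession's trimmed reads with Bowtie 2 and genotype with GATK, asking for about eight reads per call. Since you joined mates, remove SNPs flanking the join, where indels cause false variants.

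Don't skip step 5. When both alleles sit in the reference, each collects its own reads, and a heterozygous plant looks homozygous at two places. At a permissive presence cutoff, that can cost you around half your SNPs. Getting fewer SNPs after lowering the cutoff is a sign that duplicates remain.

This has only limited testing, on older releases, so make a cstacks catalogue with similar settings too. You should recover almost all its shared tags, though you may gain little if it behaves well. Subsampling should show shared tags increasing and then levelling off as reads are added. Finally, try nearby mismatch and identity settings, and tighten them if surplus heterozygotes or inconsistent genotypes within a tag point to merged paralogs.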